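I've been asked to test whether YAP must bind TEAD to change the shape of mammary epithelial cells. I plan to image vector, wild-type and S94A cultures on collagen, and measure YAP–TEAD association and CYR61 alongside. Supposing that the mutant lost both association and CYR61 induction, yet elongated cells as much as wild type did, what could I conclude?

I'd be relying on one mutation to speak for one interaction. Shared surfaces make that risky, because extra losses get charged to the intended partner. S94A does weaken association with serum response factor too, and abolishes IL6 and mammosphere responses that TEAD depletion increases. Had elongation vanished, I'd need to deplete TEAD under wild-type YAP.

But that mistake needs a lost response to misattribute, and in my supposed result the response survives. The mutant may well be missing other contacts in my cells. If so, it elongates them without those as well, which can't make TEAD binding necessary.

I'll run the three cultures as planned. If the outcome is as supposed, I'll report that elongation under these conditions doesn't require normal YAP–TEAD binding.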